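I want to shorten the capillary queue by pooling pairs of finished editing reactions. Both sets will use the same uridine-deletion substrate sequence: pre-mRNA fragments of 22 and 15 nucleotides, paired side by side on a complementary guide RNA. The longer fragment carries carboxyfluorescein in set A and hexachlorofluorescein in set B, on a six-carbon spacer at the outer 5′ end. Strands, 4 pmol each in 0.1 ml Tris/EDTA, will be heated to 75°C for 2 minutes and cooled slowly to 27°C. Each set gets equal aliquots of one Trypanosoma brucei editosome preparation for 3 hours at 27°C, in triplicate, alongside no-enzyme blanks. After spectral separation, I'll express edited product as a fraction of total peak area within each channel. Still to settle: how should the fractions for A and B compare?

The comparison depends on whether either dye changes how much RNA gets edited or selectively changes the recovery of product. Hexachlorofluorescein is bulkier and more hydrophobic than carboxyfluorescein, so it could stack differently on the helix end and alter annealing. To matter, that would have to leave an appreciable share of one substrate unassembled at 27°C. Your dye sits on a flexible spacer, about two helical turns from the editing site, and terminal dyes typically shift melting temperatures by only a degree or two. Even at 40 nM in low salt, a well-paired arm of this length should tolerate that, and the shorter, more vulnerable arm is identical in both sets. Two minutes at 75°C in Tris/EDTA should harm neither label.

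The more hydrophobic dye might also be lost more readily to tube walls or during any organic extraction. However, substrate, intermediates and product within a channel all carry the same dye, so they should be lost in nearly equal proportions. Your fraction cancels those losses, along with differences in brightness and injection efficiency.

I would expect A and B to give essentially the same edited fraction, within replicate scatter, with no product in the blanks, so pooling is reasonable. Stop the reactions before combining them, keep the peaks within the detector's linear range, and use a spectral calibration covering both dyes. Assign peaks against each channel's own blank, because the dyes shift mobility slightly and identical RNAs may not line up exactly.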